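A plate containing 1% glycine traditionally sorts *Campylobacter fetus*: whatever grows is taken not to be the subspecies behind a notifiable cattle disease. Yet I read that this subspecies can tolerate 1.1%, which probably explains some missed isolates.

Protein biochemists have a similar test, accepting two proteins as partners only if capturing either brings down the other. Real partners often pass just one way, possibly because complexes come apart during capture. Both rules, I notice, treat the usual behaviour of a positive as its definition.

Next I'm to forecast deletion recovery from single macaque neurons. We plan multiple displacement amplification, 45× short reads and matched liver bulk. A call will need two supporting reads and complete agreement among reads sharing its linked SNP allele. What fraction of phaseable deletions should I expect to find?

A real deletion with one mismapped or mis-clipped read that looks like reference is my tolerant isolate, or my one-way partner. Human cells lose about 30% to this rule, so 70% is my provisional forecast, with burden understated accordingly.

I can't simply ignore disagreement, as one ignores a failed reverse capture, because repeated reference reads do expose chimeras. I'll permit exactly one on the deletion haplotype and no deletion reads on the other. To contain false calls, I'll fit how each cell's candidate rate decays with support and cut where estimated errors fall below 10%. My final forecast will come from known germline heterozygous deletions in these cells, scored with and without the allowance.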